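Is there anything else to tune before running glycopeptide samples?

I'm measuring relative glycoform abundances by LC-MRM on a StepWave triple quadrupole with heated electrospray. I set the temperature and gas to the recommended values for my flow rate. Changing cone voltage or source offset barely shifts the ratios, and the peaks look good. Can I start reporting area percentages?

Check for in-source fragmentation first, because unchanging ratios do not exclude it. It can depend on desolvation temperature, gas flow and, more weakly, capillary voltage while ignoring both voltages you tried.

Where a sialylated parent elutes, measure its area P and the area D of its product lacking one sialic acid, keeping the native smaller glycoform chromatographically separate. Explore those three settings together factorially, seeking minimal D/(D + P) with enough signal. Otherwise you risk underreporting sialylation. Evidence covers just one instrument model and peptide backbone, so let your own readout decide.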